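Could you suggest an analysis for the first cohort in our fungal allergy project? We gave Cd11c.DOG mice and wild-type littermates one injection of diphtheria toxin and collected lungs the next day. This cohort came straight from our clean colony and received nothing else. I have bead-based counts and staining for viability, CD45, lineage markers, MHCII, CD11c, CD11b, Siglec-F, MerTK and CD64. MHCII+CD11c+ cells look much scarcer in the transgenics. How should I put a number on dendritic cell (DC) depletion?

You can use the ordinary comparison of total DC counts. That comparison becomes misleading when CD11c-directed depletion continues for days in inflamed lung, where CD64+ inflammatory DCs can accumulate enough to conceal the loss of conventional DCs. Your mice were unchallenged and sampled a day after one dose, so there was no ongoing inflammation to build up that population.

1. Gate live, single CD45+ cells and remove lineage-positive cells.
2. Set aside macrophages using MerTK together with CD64, and identify the alveolar population by its high Siglec-F and CD11c.
3. Draw the MHCII+CD11c+ gate on the remaining cells in wild-type samples, then apply it to every mouse.
4. Convert events to cell numbers. Cells per lung equal (DC events / bead events) × beads added, divided by the fraction of the lung digest that you stained. Use these numbers for the main comparison, since percentages also shift when other cells disappear.
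5. Calculate depletion as 1 − (mean transgenic count / mean wild-type count), and multiply by 100 for a percentage. Your toxin-treated littermates are the right reference because they share any effects of the injection that do not depend on the receptor.
6. Plot every animal and give a confidence interval, treating the mouse as the experimental unit.
7. Repeat the calculation for alveolar macrophages. They also express CD11c, so report any loss alongside the DC result.

A clear fall in the total can be reported directly as lung DC depletion one day after dosing. You do not need to repeat this cohort with a larger panel to support that statement.

The estimate applies to these conditions only. If later cohorts receive daily toxin during fungal challenge, add XCR1, Mgl2 and CD26 and assess their conventional and inflammatory subsets separately.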